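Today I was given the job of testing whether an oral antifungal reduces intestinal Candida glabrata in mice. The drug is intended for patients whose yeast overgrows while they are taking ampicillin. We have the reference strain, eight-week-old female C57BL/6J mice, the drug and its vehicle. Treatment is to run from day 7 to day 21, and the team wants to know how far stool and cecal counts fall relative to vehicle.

The familiar design puts an antibiotic in the drinking water. Is there a reason to avoid it here? There would be if I were studying competition with intact gut bacteria, because even one drug could mask a fitness defect. I would then pilot plain water and prepare for sparse counts or clearance, since untreated carriage differs between labs for unknown reasons.

But these patients are taking ampicillin. A disturbed microbiota is part of what I am modeling, and a high burden gives me room to measure a fall. I'll use the usual antibiotic model.

1. I'll acclimate the mice in filter-top cages on standard chow, with several cages per arm.
2. I'll start ampicillin at 1 mg/mL in the water several days before inoculation and maintain it throughout, replacing bottles regularly.
3. On day 0, I'll gavage 10⁸ cells once and plate the inoculum to confirm viability. Separately housed controls will get buffered saline and the same water.
4. I'll collect stool on days 1, 3 and 7. Since facilities differ, I'll first run this stage in a few cages to confirm high, steady counts here.
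5. After the day 7 collection, I'll randomize cages to drug or vehicle. I'll sample again on days 10, 14, 17 and 21, then take the cecum.
6. I'll weigh and homogenize each sample and plate serial dilutions on chromogenic Candida agar, including undiluted material in case the drug works well.
7. I'll calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × mass in grams), with one colony setting the detection limit.
8. I'll compare log CFU/g between arms, allowing for cage, and give the fraction still positive.

If vehicle mice stay heavily colonized and saline controls stay negative, I can read lower counts in treated mice as a drug effect during ampicillin exposure.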